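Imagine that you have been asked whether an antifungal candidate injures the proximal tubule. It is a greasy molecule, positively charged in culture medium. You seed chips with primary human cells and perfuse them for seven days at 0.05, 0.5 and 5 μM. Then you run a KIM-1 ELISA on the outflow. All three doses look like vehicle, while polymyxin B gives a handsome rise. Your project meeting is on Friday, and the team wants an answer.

Most of us would say that the control worked, so the candidate is clean. But that control only tells you that your chips can report the kind of damage polymyxin does. Cells have to make KIM-1 and then cut it loose, and with another compound the signal can sit at baseline at ten times a dose that is already killing them. The evidence is thin, the mechanism is unproven, and nobody knows how often this happens. Your candidate may be fine. You have to look.

So, above all, count dead cells in the chips, at every dose and in both controls. Run in 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes. Give them 10 minutes at 37 °C, then count three or more random regions per tubule. Subtract dead cells from nuclei, divide by nuclei, and multiply by 100 for percent viability. Your replicates are chips, and their scatter tells you how many you need. Please don't swap in a two-day plate assay, where a dose that injures chips can look almost harmless.

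Next, find out what the cells received. Greasy cations stick to plastic and pile up inside cells. Use LC–MS/MS to measure parent and metabolites in the inlet medium, outflow and lysate, and run an empty chip to estimate losses. Metabolites tell you that the drug got in.

Then sequence RNA from parallel chips for subtler damage, and test the hits functionally, perhaps through adhesion, cell cycle or sterol assays. Monolayer support is only indirect. Distrust a mechanism that fails to track toxicity among related compounds.

What do you say on Friday? Say that release did not increase at the nominal doses and injury is undetermined. If you later find extra death, the marker missed an injury, though that doesn't establish harm in patients. Save "no detectable injury" for negative direct measures with exposure confirmed, ideally in several donors.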